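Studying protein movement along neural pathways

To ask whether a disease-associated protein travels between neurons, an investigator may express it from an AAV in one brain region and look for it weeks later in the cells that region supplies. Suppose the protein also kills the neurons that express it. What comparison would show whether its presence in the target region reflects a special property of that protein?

A target neuron can contain a foreign protein because it took the protein up or because it acquired the vector and made its own. Degeneration complicates the reading of such cells. When AAV2/9 expressing P301L tau from the synapsin I promoter destroys the mouse lateral perforant pathway, a harmless co-injected reporter appears in scattered target neurons. Escape of vector from dying terminals is thought to be responsible, but protein leakage remains a candidate. Other degenerating projections should be checked for the same behavior.

The customary control, reporter alone, misses the effect even at a higher dose, because its axons survive. The reporter must share the dying projection.

Therefore, inject one group with reporter plus test vector and another with reporter plus harmless vector. Hold reporter dose, total particles, capsid, promoter and timing constant. Measure source neuron survival and terminal loss, then score both proteins in target cell bodies. Downstream reporter that accompanies degeneration demonstrates a nonspecific route without settling its mechanism. Whenever the reporter appears downstream, describe the cells as containing the test protein and do not count them as protein-specific propagation.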